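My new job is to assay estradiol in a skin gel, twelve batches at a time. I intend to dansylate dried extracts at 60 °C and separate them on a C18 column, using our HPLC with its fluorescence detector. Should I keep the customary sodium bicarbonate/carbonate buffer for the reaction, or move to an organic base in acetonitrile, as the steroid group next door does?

This resembles the jobs where replacing a reaction ingredient quietly reduces yield. With dansyl chloride, exchanging carbonate for DMAP loses about 30% of the estradiol derivative, so people who need a salt-free reaction should take quinuclidine, which keeps up with the buffer.

But that problem begins only when something forces the buffer out, normally an electrospray source that salts would foul. My detector measures light from a flow cell, and nothing is sprayed or ionized. Even the better organic base would merely equal what I already have. I will keep the carbonate buffer, dansylate in the ordinary way, and read the batches against standards prepared alongside them.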